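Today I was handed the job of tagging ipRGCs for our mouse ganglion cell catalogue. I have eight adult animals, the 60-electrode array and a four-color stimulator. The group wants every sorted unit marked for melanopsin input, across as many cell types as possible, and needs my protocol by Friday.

Ordinarily I would block synapses and give 10 s steps, but that catches only around a third of candidates, probably the M1 cells that spike unaided. So before drugs, I'll also compare two cone-matched, rod-saturating spectra differing in melanopsin excitation. I'll require significantly more late firing to the stronger one, with no matching rise at onset. Blockade comes afterwards, and either result earns a putative tag, as the two sets should hardly intersect. Since other groups' results are inconsistent, I'll request melanopsin knockouts to see how many tags are spurious.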